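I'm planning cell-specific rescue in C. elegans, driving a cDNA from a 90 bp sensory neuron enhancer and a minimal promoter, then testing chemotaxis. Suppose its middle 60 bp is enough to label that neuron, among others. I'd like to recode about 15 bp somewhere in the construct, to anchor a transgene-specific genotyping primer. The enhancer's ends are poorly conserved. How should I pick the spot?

Best answer: Be careful about treating "can be left out" as "can be anything". Omitting DNA and recoding it give different spacing and junctions, so tolerance of one says little about the other, especially when omission changes where the element is active.

Your "among others" suggests just such a change, and weak conservation can hide functional edges. If recoding an end shut the driver off, you would see no rescue and might wrongly decide that the gene acts in another cell.

That can happen: a worm enhancer core may work alone yet be silent when even one flank is substituted in the full element. Why, and how often, is unknown. Leave all 90 bp native and anchor your primer across a vector junction. If you must recode an end, first compare that exact substitution with the matching deletion and intact enhancer, using GFP in several marker-positive lines. Use it only if both brightness and specificity survive.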